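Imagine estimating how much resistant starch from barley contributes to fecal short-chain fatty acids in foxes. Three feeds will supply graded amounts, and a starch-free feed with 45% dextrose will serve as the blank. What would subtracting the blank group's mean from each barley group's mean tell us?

Write each mean as baseline + R + D, where R is the resistant starch effect and D covers other dietary effects, including illness. Then:

barley − blank = R + (D for barley − D for blank).

Subtraction isolates R only when the D terms match. In Beagles, such a blank brings diarrhea and much lower fatty acids. Foxes might differ, as results between labs do, so pilot the blank, checking stools, intake and weight, and reformulate and retest if it fails. Estimate R directly across assayed starch levels, using only tolerated feeds.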